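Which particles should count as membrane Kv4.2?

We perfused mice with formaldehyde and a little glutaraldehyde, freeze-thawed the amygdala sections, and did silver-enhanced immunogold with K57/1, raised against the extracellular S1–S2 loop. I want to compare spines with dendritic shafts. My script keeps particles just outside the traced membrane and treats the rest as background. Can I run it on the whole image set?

Best answer: Your script would discard most of the real signal. Despite its immunogen, K57/1 labels the cytoplasmic side in aldehyde-fixed rodent amygdala. Grain size and oblique cuts cannot explain this, since it also labels the protoplasmic face of replicas. The evidence is limited and the cause unknown, so first score both sides of sharply cross-sectioned membranes. Check that the inner labeling disappears in identically processed knockout tissue and matches an antibody to the intracellular C-terminus. If so, rewrite the script to count particles lining the inner edge.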